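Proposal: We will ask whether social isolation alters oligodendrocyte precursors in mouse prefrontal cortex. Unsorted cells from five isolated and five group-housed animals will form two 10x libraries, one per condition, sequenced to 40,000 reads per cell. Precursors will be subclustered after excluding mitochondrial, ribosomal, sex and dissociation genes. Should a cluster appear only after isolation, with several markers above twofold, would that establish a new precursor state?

Review: The design changes the experimental condition and the sample preparation together. When those coincide, technical differences acquire the condition's label, and a fold-change threshold cannot remove them, since artifacts can be large too. Here a handful of genes inflated in the isolation library could both create the cluster and supply its markers. We would announce a state that no mouse ever had.

The exclusion list leaves this possibility open. Cmss1 and Cdk8, unremarkable as they look, can climb across every cell type in a mouse library and clear a twofold cutoff. Please withhold them from PCA, together with Gm42418 and Malat1, and treat them as suspect in the marker tables.

Please also use the unsorted cells to look for others. Within each major type, contrast the two libraries, and flag genes that double, or halve, in all types. Remove unrelated strays from the variable features, but retain coordinated responses. Claim a candidate state only if the cluster survives with coherent markers, and budget for replicate libraries to tie it to isolation.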